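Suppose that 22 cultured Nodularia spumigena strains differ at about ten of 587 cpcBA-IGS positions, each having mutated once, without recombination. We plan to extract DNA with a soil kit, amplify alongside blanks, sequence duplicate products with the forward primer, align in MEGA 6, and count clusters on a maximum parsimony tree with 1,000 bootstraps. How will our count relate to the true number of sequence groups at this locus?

Let's start with what the mutations allow. Each happened once, with no recombination, so every variable site marks one branch and no sites conflict. About ten such sites give us at most about eleven distinct sequences among the 22 strains.

Could another tree method group them differently? That would need conflicting sites or enough repeated substitution to distort distances. We have neither, and divergence is under 2%. Parsimony, distance and likelihood methods should recover the same groups, differing only in arbitrary resolutions of zero-length branches.

Could sequencing add or hide a group? Cultured strains, blanks and duplicate products make false variants unlikely. Forward reads should cover a fragment this long, provided we check the traces near the ends.

We might also worry about modest bootstrap values. A branch resting on one site appears in only about 63% of resamples, because that site is sometimes omitted. That does not make the branch false, and we have no reason to discard it.

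So our count should match the true number of sequence groups at this locus. We count each set of identical sequences as one group, including single strains, and treat the bootstrap values as annotations.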